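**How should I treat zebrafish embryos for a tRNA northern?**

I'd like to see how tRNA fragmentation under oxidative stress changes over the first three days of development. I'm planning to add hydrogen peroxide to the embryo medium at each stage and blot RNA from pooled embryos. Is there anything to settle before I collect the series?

**Best answer:** Pilot the stressor first. In human U2OS cells, peroxide produces scarcely any halves, arsenite's halves resist N-acetylcysteine (NAC), and menadione's are abolished by it. Reports vary between labs, and embryos may respond differently.

Compare vehicle, 100 µM menadione, 500 µM arsenite and 1 mM peroxide for 2 hours, with and without 5 mM NAC. These are cell-culture doses, so score survival and adjust. Claim oxidation only if a non-thiol antioxidant (not ascorbate) blocks cleavage too. Collect your series with whichever treatment gives NAC-sensitive halves in healthy embryos.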